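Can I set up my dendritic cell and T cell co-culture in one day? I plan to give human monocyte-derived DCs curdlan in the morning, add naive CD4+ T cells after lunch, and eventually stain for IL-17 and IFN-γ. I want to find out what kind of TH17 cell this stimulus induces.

Give the DCs 48 h with curdlan first, because the wait reverses the answer. After 3 h, roughly three quarters of IL-17+ cells also make IFN-γ, against a fifth after 48 h. Briefly primed DCs provide too little active TGF-β to restrain it.

Keep a 3 h control, and co-culture 1:1 for five days. Before blaming curdlan for double producers, check that 20 ng/ml active TGF-β1 brings that control down to around a fifth. Report total IL-17+ cells and their IFN-γ+ share, with the priming time attached.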